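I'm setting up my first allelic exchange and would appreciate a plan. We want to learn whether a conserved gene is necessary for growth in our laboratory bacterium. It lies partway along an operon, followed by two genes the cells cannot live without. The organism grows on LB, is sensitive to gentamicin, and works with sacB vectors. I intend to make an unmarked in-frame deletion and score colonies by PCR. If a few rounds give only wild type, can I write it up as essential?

That write-up could label a dispensable gene essential. A gene upstream of essential genes can resist in-frame deletion and still be replaceable by a resistance cassette running in the operon's direction. This is known from lbcA in Pseudomonas aeruginosa PAK, through working experience instead of recorded frequencies. Allow for it in your organism from the start.

1. Build two constructs in your sacB vector, each with flanks of about 0.5 kb. One is your in-frame deletion. The other carries the aacC1 gentamicin cassette, oriented with the operon. This second construct matters most, since repeating the deletion repeats any defect in its design.

2. Isolate integrants of each, and resolve them in parallel on LB agar with 10% sucrose. Omit gentamicin so neither design has help from selection.

3. Confirm loss of the vector marker and screen about 50 segregants per design by colony PCR.

4. If you find in-frame mutants, check expression of the two downstream genes and use those mutants.

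5. Otherwise, the first thing to try is the retained cassette. Take a replacement from your screen, or counterselect the cassette integrants again, and verify vector loss and the replacement as above. Sensible but untested precautions are a cassette with its own promoter and no terminator, gentamicin during this later counterselection, no subsequent excision, and measurement of downstream transcripts.

6. Supply the target gene alone before attributing any phenotype to it. Including its neighbors would hide which gene was responsible.

You need not establish why a deletion fails before proceeding. It might remove an internal promoter serving the essential genes, or the mutant might be viable but seldom recovered. The cassette suits both cases.

Start both constructs now, and report the gene as dispensable on LB if either gives a verified null.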